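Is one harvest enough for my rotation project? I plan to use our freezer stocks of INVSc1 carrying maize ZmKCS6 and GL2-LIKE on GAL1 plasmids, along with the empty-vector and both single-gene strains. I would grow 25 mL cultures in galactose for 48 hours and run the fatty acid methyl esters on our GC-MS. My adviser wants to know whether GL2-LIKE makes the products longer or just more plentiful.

That single harvest would mislead you. Expect it to show about double the very long chain fatty acids and nothing beyond yeast's usual 28:0, which looks like "just more plentiful." However, your pair does make 30:0 in INVSc1 when expressed from the GPD promoter in glucose for 72 hours.

The longer growth might be what matters, as might the promoter or the sugar. Since your strains already exist, time is the cheap thing to try first. Sample all four at both 48 and 72 hours. Add a trace of 30:0 standard to a duplicate control sample to show that your GC-MS can pick it up, and judge chain length separately from abundance.

If a longer product turns up in the pair and in none of the controls, stay with GAL1 and use the harvest time that reveals it. Otherwise, move both genes to high-copy GPD plasmids, rebuild the four strains in wild-type INVSc1, and grow them in selective glucose medium at 30°C for 72 hours before answering your adviser.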